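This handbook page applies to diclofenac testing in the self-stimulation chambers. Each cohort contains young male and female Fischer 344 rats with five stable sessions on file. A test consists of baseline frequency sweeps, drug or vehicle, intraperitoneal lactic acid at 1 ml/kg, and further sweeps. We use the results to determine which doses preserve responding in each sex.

Most newcomers see matching baselines and prepare a single acid dilution. That can challenge males too little or injure females, so proceed as follows.

1. Work upward from dilute acid in a few animals of each sex. Plan on roughly 1.8% for females and three times that for males, but confirm it yourself, because this difference does not appear consistently between labs.
2. Never give females the males' 5.4%. One dose may leave them barely responding and still short of baseline after two weeks. Although the evidence is preliminary, the potential harm justifies the rule.
3. Adopt dilutions that cause comparable, incomplete falls in maximal rate, calculated as before minus after. A milder challenge in one sex can make diclofenac look better there.
4. Hold each rat out of testing until its original baseline returns. Same-day change scores cannot expose persistent depression.
5. Counterbalance treatments and include ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, to verify that the depression is reversible.
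6. Present results by sex and state the dilution, since the two now vary together.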